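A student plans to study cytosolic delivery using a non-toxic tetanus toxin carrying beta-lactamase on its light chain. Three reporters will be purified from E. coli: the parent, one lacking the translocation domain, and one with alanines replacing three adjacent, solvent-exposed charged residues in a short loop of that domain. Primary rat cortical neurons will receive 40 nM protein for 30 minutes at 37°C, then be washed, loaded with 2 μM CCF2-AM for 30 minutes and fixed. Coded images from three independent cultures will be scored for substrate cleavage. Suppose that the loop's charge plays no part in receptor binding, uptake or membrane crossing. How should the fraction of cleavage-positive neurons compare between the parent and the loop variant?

CCF2-AM enters cells and is trapped in the cytosol once esterases remove its ester groups. Beta-lactamase that reaches this compartment cleaves the dye, breaks FRET and shifts its emission from green to blue. Enzyme left on the surface or inside vesicles has little access to the trapped dye. A cleavage-positive neuron therefore reports that the protein has bound, been taken up and delivered its light chain across a membrane. If the loop's charge contributes to none of these steps, removing it should leave the signal unchanged.

Could the alanines nevertheless lower delivery by disturbing the fold or the interchain disulfide? That would require the replaced side chains to have an important structural role. These residues face the solvent in a short loop, where alanine is usually well tolerated because no core packing is lost. Neither disulfide-forming cysteine is changed, and the beta-lactamase is a separately folded unit on the other chain. Structural damage is therefore unlikely and gives no good reason to predict a defect.

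**The parent and the loop variant should give about the same fraction of cleavage-positive neurons**, within the variation among the three cultures. Both are applied at 40 nM for the same time and have the same opportunity to cleave the substrate. The absolute percentage cannot be predicted from these details, since it depends on the cultures, dye loading and scoring threshold. The reporter lacking the translocation domain should score near background, well below both, showing that the signal from the other two depends on delivery into the cytosol.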